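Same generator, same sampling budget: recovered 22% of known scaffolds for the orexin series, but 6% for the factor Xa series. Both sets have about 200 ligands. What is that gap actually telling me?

Most likely, it tells you that the known orexin scaffolds are easier to reach from your starting compounds. Recovery depends on the reference set as well as the generator, so the gap alone does not show that the factor Xa suggestions are worse.

Check the denominators first. Two hundred ligands could represent 30 scaffolds or 150, and with small counts a few hits move the percentage considerably. Exclude each input's own scaffold when scoring its outputs, since copying earns that for free.

Then calculate each remaining scaffold's fingerprint similarity to that input's scaffold, and compare recovery within similarity bands. If the series look alike at matched similarity, the gap mainly reflects distance, and more varied starting compounds should help. Repeat with about five different input selections to see how much is luck.

If factor Xa still lags, look at training coverage. The model may have seen the orexin compounds, so rescore without that overlap if you can. Also measure recovery before filtering, because property limits can remove the basic, polar compounds found in older factor Xa series.

Atom order may contribute if your generator was trained on randomised, aligned SMILES pairs, since such models tend to keep the start of a string and edit the rest. If the factor Xa strings open in a substituent, rerun a few from each series with the shared core written first and see whether the gap narrows.

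Finally, plot recovery against sample count. A rising curve justifies more sampling, while a plateau calls for different inputs or another generator. For judging usefulness, have a chemist review fifty outputs from each series, since good new scaffolds earn no recovery credit.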